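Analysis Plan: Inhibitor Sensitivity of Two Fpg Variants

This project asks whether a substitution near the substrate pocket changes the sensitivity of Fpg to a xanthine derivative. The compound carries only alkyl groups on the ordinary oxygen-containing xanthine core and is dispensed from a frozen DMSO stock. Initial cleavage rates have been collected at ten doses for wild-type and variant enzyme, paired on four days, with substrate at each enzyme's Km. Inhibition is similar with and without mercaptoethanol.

We will use a conventional paired comparison of potency. Had the compound been a thioxanthine, disulfide formed in DMSO could have inactivated both proteins through their zinc fingers, and poor protection by mercaptoethanol would not have excluded it. This derivative lacks sulfur and cannot make a disulfide, so no zinc release assay or TCEP series is planned.

Rates will be corrected for background and divided by the solvent control for the same enzyme and day. Each curve will be fitted to relative rate = 1/(1 + (dose/IC50)^h), with h as a free slope. We will inspect residuals and report a bound wherever the doses fail to bracket half inhibition.

For each day, we will calculate d = log10(variant IC50) − log10(wild-type IC50). The 95% confidence interval will be mean(d) ± 3.18 × SD(d)/√4. Raising ten to the mean and to each limit will give the fold change and its interval. We will conclude that sensitivity differs under these assay conditions if that interval excludes one.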